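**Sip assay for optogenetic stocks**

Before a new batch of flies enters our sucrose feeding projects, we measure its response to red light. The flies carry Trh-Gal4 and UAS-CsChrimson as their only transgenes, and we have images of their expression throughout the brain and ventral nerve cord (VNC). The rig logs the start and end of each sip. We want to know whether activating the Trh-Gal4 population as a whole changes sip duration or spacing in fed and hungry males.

Run the standard comparison. Extra localization work is needed when a tsh intersection is used to assign an effect to the VNC, because a few lateral subesophageal and posterior lateral protocerebral brain neurons can remain labeled. Here the driver is unrestricted and the question concerns its whole population. Those brain cells are already part of the claim, so there is nothing to separate.

1. Rear experimental flies and parental controls together, with the same retinal supplementation and protection from light. Matched handling keeps rearing differences out of the comparison.

2. Keep one group fed and starve another for about 24 hours with access to water. Hunger can change the response to activation.

3. Titrate the light, then hold its intensity constant. You want reliable activation with little disturbance to controls.

4. Trigger two seconds of illumination on food contact. The driver includes VNC serotonin neurons that slow locomotion, so continuous light could interfere with reaching the sucrose.

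5. Record unlit siblings and illuminated parental controls in the same sessions. The first reveal effects of carrying the transgenes, and the second reveal responses to light alone.

6. Summarize sip duration and inter-sip intervals separately for each fly. Total feeding time can conceal changes in either.

7. Calculate an effect size against each control within each hunger state. For roughly normal values, use Cohen's d = (test mean − control mean) / pooled standard deviation. Otherwise use Cliff's delta = P(test > control) − P(test < control), which does not depend on normality. Add confidence intervals to show precision.

8. Report the outcome as the effect of activating Trh-Gal4 neurons, specifying sex, food and hunger state. This wording matches the cells that were manipulated and answers the question without further crosses.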